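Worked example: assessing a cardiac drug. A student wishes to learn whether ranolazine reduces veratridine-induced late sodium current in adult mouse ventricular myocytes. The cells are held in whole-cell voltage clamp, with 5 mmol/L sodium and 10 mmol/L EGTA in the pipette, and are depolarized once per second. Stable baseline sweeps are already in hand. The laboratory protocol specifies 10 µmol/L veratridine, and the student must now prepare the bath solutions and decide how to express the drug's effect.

Conventional micromolar dosing has one serious drawback: in intact, paced myocytes, sodium accumulates beat by beat and causes irreversible calcium overload. Such cells need titration from about 20 nmol/L against unpaced transients. Here, however, the clamp fixes voltage while the pipette dialyzes sodium and buffers calcium. That amplification is absent, and a readily measured current requires substantial channel modification. The student should therefore use 10 µmol/L as specified, let the late current stabilize, add ranolazine, and report inhibition as 1 − (late current with ranolazine)/(late current in veratridine alone).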